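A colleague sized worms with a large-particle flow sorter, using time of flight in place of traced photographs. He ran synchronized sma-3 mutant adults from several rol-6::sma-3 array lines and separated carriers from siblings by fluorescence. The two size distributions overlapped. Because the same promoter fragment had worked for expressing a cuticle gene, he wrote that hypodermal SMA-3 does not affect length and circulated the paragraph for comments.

The conclusion is premature on any instrument. Promoters from rol-6 and dpy-7 can serve a collagen well while giving no Smad rescue on their own. Repeat with elt-3, and run pharyngeal drivers (myo-2 plus marg-1) both with and without the rol-6 construct. Once all animals are laying, compute 100 × (carrier mean / sibling mean − 1) from calibrated lengths for each line. A larger gain with rol-6 included points to a hypodermal contribution. Experience with these drivers is inconsistent across labs, so check them beside a native-promoter control.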